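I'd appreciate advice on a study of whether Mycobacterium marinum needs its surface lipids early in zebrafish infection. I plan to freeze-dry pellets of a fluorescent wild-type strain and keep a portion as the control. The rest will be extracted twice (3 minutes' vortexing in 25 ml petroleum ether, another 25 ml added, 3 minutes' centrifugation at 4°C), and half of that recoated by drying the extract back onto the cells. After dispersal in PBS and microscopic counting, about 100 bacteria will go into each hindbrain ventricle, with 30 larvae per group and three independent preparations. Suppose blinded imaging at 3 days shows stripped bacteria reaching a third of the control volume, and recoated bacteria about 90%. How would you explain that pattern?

Petroleum ether is very nonpolar. Used briefly on dried mycobacteria, it removes loosely bound outer lipids while leaving the covalently attached mycolic acid layer in place, and it is a poor solvent for the polar lipids of the plasma membrane. The cells therefore generally remain viable, and drying the extract onto them restores a coat.

Since a microscopic count includes dead cells, it is natural to ask whether the stripped group simply received fewer healthy bacteria. Your recoated group answers that. Those cells went through the same two extractions, followed by further solvent contact during recoating, and returning lipid cannot revive a dead bacterium. If killing or lasting injury had caused the threefold drop, they too would reach only about a third of the control volume. At 90%, they leave room for only a small solvent effect. Freeze-drying is shared by all three groups.

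The pattern means that extractable surface lipids are needed for normal early infection. Removing them cuts the bacterial burden at 3 days by about two thirds, and returning them recovers roughly 85% of that loss. Because living bacteria rebuild their coat as they grow, the disadvantage probably arises soon after injection, around their first encounters with phagocytes, and carries through as a smaller burden on day 3. Present the three groups side by side for each independent preparation, as loss and rescue of the surface lipid fraction.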